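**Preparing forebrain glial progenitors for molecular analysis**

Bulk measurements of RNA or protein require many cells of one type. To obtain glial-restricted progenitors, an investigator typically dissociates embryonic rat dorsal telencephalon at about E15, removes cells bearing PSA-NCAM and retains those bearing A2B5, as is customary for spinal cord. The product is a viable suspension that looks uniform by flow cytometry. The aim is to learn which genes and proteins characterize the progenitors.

In this tissue, only about one selected cell in five is a candidate progenitor. The others are postmitotic neurons with the same surface phenotype, and they dominate an immediate lysate. Additional columns retain them just as efficiently as the first. Purification must therefore use other properties: neurons adhere less firmly and survive poorly in progenitor medium.

**Assess the isolate.** Stain a portion for βIII-tubulin. Multiply the total cell count by the unstained fraction to estimate progenitor yield.

**Select in culture.** This is the decisive stage. Plate on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. Incubate at 37°C for about a week, passage twice, and discard whatever does not attach. Serum must be omitted because it induces astrocytes. PDGF-AA cannot replace bFGF, since the neurons then persist while the progenitors all but vanish.

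**Verify neuron removal.** Score 300 cells in a sister culture for βIII-tubulin. Finding none places contamination under about 1% with 95% confidence. Remaining neurons may warrant a further passage.

**Establish identity.** The cells should be positive for A2B5, nestin and Sox2, and negative for Olig2, PDGFRα, NG2, O4, CD44 and GFAP. Stem cells can match this profile, so parallel cultures are differentiated for six days. PDGF-AA at 1 ng/mL with T3 and T4 at about 45–50 nM each should give GalC+ oligodendrocytes, and 2% fetal bovine serum should give GFAP+ astrocytes. NT-3 at 10 ng/mL with 100 nM retinoic acid should give neurons only in unsorted controls.

**Harvest.** Rinse and lyse all replicates after equal culture times and passage numbers.

The supporting evidence is narrow, which makes these checks necessary in each laboratory. Stable antigens also do not guarantee a stable transcriptome, so samples are reported as culture-expanded. Questions about the in vivo state call for piloting single-cell sequencing, or RNA-compatible fixation and sorting of βIII-tubulin-negative cells.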